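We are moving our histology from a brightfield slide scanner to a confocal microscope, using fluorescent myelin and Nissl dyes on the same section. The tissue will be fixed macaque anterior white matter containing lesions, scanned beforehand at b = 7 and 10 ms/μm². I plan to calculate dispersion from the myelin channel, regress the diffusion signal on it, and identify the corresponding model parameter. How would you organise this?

Export density and dispersion from both channels, registered to the MRI voxels. Sharper images will not separate features that vary together in the tissue, and a one-variable slope mixes their effects. With conventional stains in this tissue and protocol, myelin dispersion alone is confidently read as extra-axonal signal displacing intra-axonal signal. Fitted alongside the other three metrics, it is read as fibre orientation dispersion.

1. Regress each shell's anisotropy and spherical mean on all four metrics at once. This is the decisive change.
2. Compare the myelin channel's dispersion slopes with the model predictions. Do not swap in Nissl dispersion, which still maps to the change in fractions.
3. Graph the slopes with the winning pattern, since the best of several bad candidates can approach 100%. Pure dispersion leaves the spherical mean flat, whereas changing fractions shifts it slightly.
4. As your staining protocol is new, repeat the fit with myelin dispersion only, keeping the voxels identical.

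If the winner flips or the slopes move outside their uncertainty, use the joint fit when its pattern matches, and report the pattern as unexplained when it does not.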